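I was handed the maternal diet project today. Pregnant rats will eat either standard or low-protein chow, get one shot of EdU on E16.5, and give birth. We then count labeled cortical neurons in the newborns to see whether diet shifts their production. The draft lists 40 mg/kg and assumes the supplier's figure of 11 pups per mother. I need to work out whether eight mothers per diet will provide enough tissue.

I should cut the EdU to 25 mg/kg in both arms before asking for extra mothers. The supplier's figure describes untreated rats, and a single dose above roughly that level can shrink litters by delivery. I lose little by going lower, since click detection shows neurons clearly even at 10 mg/kg, and that range largely spares litters. The cutoff is only approximate, though, and I can't assume it holds on low protein. I'll start a few pregnancies per diet, compare births with uninjected mothers on matching chow, and head toward 10 mg/kg if counts lag while staining stays strong.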